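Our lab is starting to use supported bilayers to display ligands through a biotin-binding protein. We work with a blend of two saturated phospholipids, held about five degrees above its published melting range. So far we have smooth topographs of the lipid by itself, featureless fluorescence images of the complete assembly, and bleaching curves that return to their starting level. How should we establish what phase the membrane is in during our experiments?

You need to examine the membrane with its protein attached. At such a small temperature margin, linker binding can apparently cause gel domains to form in lipid that would otherwise be fluid. Neither published melting data nor bare topographs account for this. The domains can be a few hundred nanometres across or less, so fluorescence looks smooth, and molecules moving between them still restore a bleached area.

1. Make a short composition series around your blend, and include a membrane that is certainly fluid at your temperature, such as DMPC for work at 37°C. Use one support, anchor fraction and temperature throughout, and check by fluorescence that protein coverage is comparable.

2. Record atomic force micrographs about 3 µm wide at the experimental temperature. Inject your normal amount of protein into the liquid cell, allow about an hour, and record them again. Look for newly formed domains. If you can manage only one experiment, do this one.

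3. Bleach the labelled protein across the series. The intensities give the mobile fraction, R = (final − postbleach)/(prebleach − postbleach). A brief, uniform bleach of a disc with radius w gives D = 0.224w²/t, where t is the time to half recovery.

4. Graph R and D against composition and find where D levels off at the fluid end. Values on that plateau with R close to one fit a single fluid phase. Consistently reduced D with unchanged R suggests obstacles in continuous fluid. When R drops too, the fluid is breaking into separate regions.

5. Test whether the features could be clumps of protein. Gel should be absent from the coated fluid control, disappear on heating and reappear on cooling.

6. Pick a blend comfortably within the plateau if you require one phase. Your present data support only mobile ligands in connected fluid, possibly with gel nanodomains.

The evidence comes only from neutravidin on DMPC/DPPC, with gel inferred from height and mobility on different supports. The mechanism is unknown, so let your own series define the limits.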